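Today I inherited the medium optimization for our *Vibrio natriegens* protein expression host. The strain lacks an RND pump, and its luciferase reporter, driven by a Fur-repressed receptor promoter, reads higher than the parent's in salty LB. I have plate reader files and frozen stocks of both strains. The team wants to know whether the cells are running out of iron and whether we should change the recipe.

My first impulse is to supplement a flask and watch the light fall. But what would that prove? When *V. cholerae* loses RND efflux, CpxR drives up *hutA* in LB although other Fur targets hold steady. Retained siderophore appears to be the trigger, and either extra iron or loss of siderophore synthesis quiets Cpx. I could relieve envelope stress and believe I had corrected a deficiency.

I don't know whether our host is wired that way, so I need evidence that separates the regulators. I'll choose three additional Fur-controlled operons and make *cpxR* deletions in both host and parent. Then I'll sample all four strains at the same density and divide host by parent for each target, with and without CpxR. I'll include *cpxP* to track the stress response. An hour in about 130 µM dipyridyl, with and without equimolar iron, will check that the panel responds in every strain.

A shared rise that survives the deletion would justify working on iron supply. A solitary rise that needs CpxR would give me no evidence that our broth is deficient.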